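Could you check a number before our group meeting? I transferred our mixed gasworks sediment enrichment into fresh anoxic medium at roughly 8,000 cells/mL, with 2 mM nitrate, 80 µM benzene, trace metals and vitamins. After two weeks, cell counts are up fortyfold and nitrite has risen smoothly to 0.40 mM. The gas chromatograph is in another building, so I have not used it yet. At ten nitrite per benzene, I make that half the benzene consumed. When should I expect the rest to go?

Your benzene is probably almost all still there. In a heavily diluted enrichment, organisms that cannot degrade it can multiply first and produce several tenths of a millimolar nitrite. Vitamins are the suspected donors, although that is inferred from timing. At the meeting, report "growth and nitrate reduction, with benzene degradation not yet shown," and give no finishing date.

1. Above all, take the bottles to the gas chromatograph. Follow many replicates, because some may finish before others start.
2. Set up uninoculated, benzene-free and vitamin-free controls. Similar nitrite without benzene points to other donors.
3. Measure nitrate too. Plot nitrite against nitrate consumed, and benzene against nitrite. Check whether benzene starts falling where the first slope drops below one.
4. Calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed), assuming denitrification. Compare the excess over benzene-free bottles with 30 per benzene lost, allowing for biomass.

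Subtracting background nitrite will not rescue your conversion. Nitrite tends to accumulate more slowly once degradation begins, so you could then underestimate consumption severalfold.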